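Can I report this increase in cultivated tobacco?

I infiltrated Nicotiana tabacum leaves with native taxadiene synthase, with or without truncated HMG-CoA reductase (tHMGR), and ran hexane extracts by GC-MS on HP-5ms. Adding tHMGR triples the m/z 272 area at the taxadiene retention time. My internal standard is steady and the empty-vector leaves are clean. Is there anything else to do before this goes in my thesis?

Best answer: Infiltrate tHMGR without the synthase. In the related Nicotiana benthamiana, HMGR, and especially tHMGR, raises a native compound that elutes about 0.1 minute before taxadiene on HP-5ms and shares m/z 272, 257, 122 and 107. It can mimic a severalfold gain when taxadiene has not risen. I don't know whether your species makes it, so you need to check. Empty-vector leaves cannot tell you, because they lack the enzyme that raises it.

Run that extract beside your other three groups in full scan, m/z 30–300. Overlay 272 and 122 with 218, 203, 175 and 147, which distinguish the native compound. Compare the front of your peak with the tHMGR-only spectrum and a taxadiene reference.

If there are two compounds, change the oven program or column until a mixture of synthase-only and tHMGR-only extracts separates, then integrate taxadiene alone. Report an increase only if that peak grows, matches the full reference spectrum and is absent without the synthase. If they stay merged, call the effect undetermined.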